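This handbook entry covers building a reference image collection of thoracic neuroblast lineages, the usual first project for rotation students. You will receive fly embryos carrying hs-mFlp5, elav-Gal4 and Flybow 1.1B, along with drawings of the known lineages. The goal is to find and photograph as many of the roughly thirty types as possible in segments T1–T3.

Colored clones appear to arise after neuroblasts delaminate, often following their first division, so early heating alone undersamples late neuroblasts.

1. Shock one cohort at stages 5–8 to catch early neuroblasts before they produce many progeny.
2. Shock a separate cohort at stage 11 to reach those that delaminate late.
3. Identify clones by position and remaining axons, because first-born cells are often unlabeled.
4. Log lineages by cohort, since these windows rest on limited evidence. For a scarce lineage, move the shock toward its delamination before screening more embryos.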